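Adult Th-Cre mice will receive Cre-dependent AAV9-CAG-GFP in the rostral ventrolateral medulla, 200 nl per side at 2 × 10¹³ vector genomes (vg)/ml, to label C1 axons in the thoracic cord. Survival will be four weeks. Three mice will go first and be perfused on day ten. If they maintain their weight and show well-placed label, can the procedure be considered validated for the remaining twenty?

The rehearsal is shorter than the experiment it is meant to approve. A brief test is blind to any harm that begins after it ends, and in an indispensable tissue that harm may cost the animal. Three healthy mice on day ten would vouch for the coordinates and the surgery, while leaving twenty exposed to eighteen untested days.

Work on the neighboring nucleus ambiguus indicates that AAV in the ventrolateral medulla can produce sudden toxicity at two to three weeks. It is unexplained, and a C1 injection should be suspected of the same risk. The dose below reportedly avoids it while labeling ambiguus axons in cardiac ganglia, but needs verifying for spinal projections.

1. Dilute the stock tenfold in cold sterile PBS, to 2 × 10¹² vg/ml.
2. Inject 50 nl at each of three sites along the target, on one side initially.
3. Keep the first mice for four weeks, checking weight, breathing and activity daily against preset humane endpoints.
4. Reduce the dose if they decline late, and proceed once they stay well and immunostained cord sections show axons.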